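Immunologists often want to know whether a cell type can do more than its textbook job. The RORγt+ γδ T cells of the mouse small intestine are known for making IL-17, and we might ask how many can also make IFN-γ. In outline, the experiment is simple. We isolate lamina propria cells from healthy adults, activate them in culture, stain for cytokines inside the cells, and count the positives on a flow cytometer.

Which activator would you choose? Most people say PMA with ionomycin, or perhaps anti-CD3. Either leaves these cells nearly blank for IFN-γ, however capable they are. The next suggestion is usually IL-12, and that gets you only partway. IL-23 reveals more producers. The two are about equal at drawing out cells that make IFN-γ without IL-17A, but IL-23 is better at drawing out those that make both. With IL-12, your total is too small and your picture leans toward single producers.

Why should a cytokine associated with IL-17 do this? Probably the cells gain Tbet without giving up their IL-23 receptor. Pick the signal that your cells are equipped to hear.

Here is the procedure, in final concentrations, using complete medium at 37°C. For the first 3 hours, the cells get mouse IL-23 at 40 ng/mL and nothing to block secretion. For the next 3.5 hours, they also get PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin, as GolgiStop, at 1 µL/mL. A cold PBS wash follows, then viability and surface staining, then intracellular staining for RORγt, IFN-γ and IL-17A.

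From the same suspension, run an unprimed stimulated well and a well containing just monensin. Your answer is double producers plus IFN-γ single producers, as a percentage of live RORγt+ γδ T cells, less the corresponding monensin-only value. State both components and how you stimulated them.

Tbet-deficient cells make a good negative control. If your normal cells are negative too, check their Tbet and the potency of your IL-23, even when IL-17A looks bright.

These conditions are workable, though nobody should call them optimized. The evidence favoring IL-23 is modest, so try IL-12 at 20 ng/mL alongside it with identical timing. And be wary of extending this to lymph nodes, where the corresponding cells mostly lack Tbet.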